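Tests recognise particular features, so a weak signal can mean that the target is present in a different form. Phloroglucinol, for instance, is used to show lignin in plant cell walls, but responds mainly to one of its residues. A mutant's anthers can barely stain while still showing lignin's natural fluorescence, probably because the polymer's makeup differs. One feature has been mistaken for the whole class.

**Exercise**

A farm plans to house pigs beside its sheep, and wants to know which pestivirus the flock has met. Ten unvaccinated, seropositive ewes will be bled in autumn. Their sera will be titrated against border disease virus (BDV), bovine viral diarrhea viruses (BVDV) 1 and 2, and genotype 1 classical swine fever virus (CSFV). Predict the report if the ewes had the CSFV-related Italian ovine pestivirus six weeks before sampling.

**Solution**

The plan assumes that one member of a group will reveal its relatives, but kinship doesn't guarantee that the recognised features are shared. The genotype 1 strain corresponds to the stain, and the ewes' antibodies to the overlooked lignin, so the CSFV titer may read low.

How low has to be learned by measurement. The limited evidence suggests titers in the tens against genotype 1, around 200 against BDV, and in the thousands against genotype 2 CSFV, possibly because E2 glycoprotein epitopes differ. The report would probably say BDV, and the farm would never hear of a CSFV relative.

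A single reference strain cannot stand for CSFV. The first round should also contain two genotype 2 strains, a second, local BDV strain and ideally the ovine virus. Titrate to endpoint and keep each species' highest value. Genotype 2 should then exceed BDV and BVDV at least fourfold. That suggests a CSFV-related virus without proving swine fever, which the veterinary authority must be asked to exclude.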